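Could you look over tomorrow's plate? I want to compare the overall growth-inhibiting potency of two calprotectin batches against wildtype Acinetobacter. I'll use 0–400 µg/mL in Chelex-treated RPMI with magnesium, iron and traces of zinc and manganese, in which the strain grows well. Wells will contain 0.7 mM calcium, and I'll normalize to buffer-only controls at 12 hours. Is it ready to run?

Most people would ask whether Chelex leaves enough calcium for tight metal binding, but your 0.7 mM covers that.

More interesting is that two nutrients will run low together. That causes trouble when poor growth is attributed to one while the other is really holding the cells back. With a zinc-uptake mutant, for example, calprotectin's removal of manganese can drag wildtype down until the strains look alike. That experiment calls for about 25 µM manganese and no added zinc, with a pilot to check the benefit, since reports conflict.

You, however, aren't assigning the inhibition to either metal. You want each batch's overall potency, and withholding manganese is part of that potency. Supplying an excess would cancel some of the very activity you are comparing. Keep the medium as it is and run the plate.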